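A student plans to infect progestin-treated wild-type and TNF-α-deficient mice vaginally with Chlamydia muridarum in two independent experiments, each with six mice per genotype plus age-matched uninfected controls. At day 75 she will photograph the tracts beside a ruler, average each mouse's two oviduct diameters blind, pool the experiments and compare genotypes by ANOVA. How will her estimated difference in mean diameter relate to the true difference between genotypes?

Let's start with what a photograph and ruler are good for: objects with clear outlines, large relative to the resolution, that hold their shape while we look. A healthy mouse oviduct is an awkward fit, being a tightly coiled tube roughly half a millimetre wide. But the lesion we care about is hydrosalpinx, a translucent swelling often a few millimetres across, which suits the method well.

Could the coiling mislead us? We might misjudge a normal tube by a few tenths of a millimetre, and since the genotypes may have different proportions of normal tubes, that error needn't cancel completely. Still, it would have to approach the size of the swelling to change the comparison. If we consistently measure the widest part of the tube, it should be a small fraction of that. The uninfected controls also show us each genotype's baseline.

Next, does the swelling last until we measure it? Both genotypes should have cleared the infection well before day 75, but scarring keeps the duct blocked and the fluid trapped. We are therefore looking at a stable, chronic lesion, and differences in acute inflammatory timing should matter little. A puncture would deflate it, but intact tracts photographed promptly hold their shape.

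Finally, ANOVA works best on roughly bell-shaped data, while our oviducts tend to be either normal or dilated, sometimes on one side only. That widens the scatter and makes the P value approximate, but it doesn't bias the mean. Averaging the two sides correctly gives us one value per mouse, and equal group sizes keep pooling from confounding genotype with experiment.

So we should expect an approximately unbiased estimate of the true difference in mean diameter, with the sampling error of twelve mice per genotype. It will reflect both how often and how much oviducts dilate, and the plan stands.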